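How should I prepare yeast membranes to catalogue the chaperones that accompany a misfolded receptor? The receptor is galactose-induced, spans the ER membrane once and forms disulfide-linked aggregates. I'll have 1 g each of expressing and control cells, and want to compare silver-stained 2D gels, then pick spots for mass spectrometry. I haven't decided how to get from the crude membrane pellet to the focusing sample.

Best answer: Your aggregates are lodged in a bilayer, which limits how you can clean them. Dissolving a bilayer from around misfolded proteins can make them clump further, probably because segments formerly covered by lipid find each other.

If you borrowed the Triton X-100 wash used for inclusion bodies, your receptor could become insoluble in focusing buffer. Partners locked into the aggregate core could be spun out with it, and the wash itself can strip off some co-chaperones, leaving gaps in your catalogue.

Keep detergent out of both lysis and washing. Use 50 mM sodium phosphate pH 7.2, 5 mM EDTA and 1 mM PMSF, and either leave the membranes unwashed or rinse once with 1 mL. Avoid high salt as well, since it may remove large chaperones. Drain, add 0.5 mL of 7 M urea, 2 M thiourea, 2% CHAPS and 75 mM DTT, and mix for an hour at room temperature. Spin at 16,000 × g for 45 minutes at 20°C, and focus the supernatant with 0.5% ampholytes.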